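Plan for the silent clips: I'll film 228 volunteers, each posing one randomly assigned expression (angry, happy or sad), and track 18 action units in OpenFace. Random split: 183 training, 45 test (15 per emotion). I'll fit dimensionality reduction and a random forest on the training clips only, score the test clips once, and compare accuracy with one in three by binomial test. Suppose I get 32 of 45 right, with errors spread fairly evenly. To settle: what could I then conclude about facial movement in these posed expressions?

Getting 32 of 45 gives me 71% accuracy, against the 15 correct answers I would expect by chance. My first question is whether the binomial distribution describes chance properly in such a small test set. It can mislead with cross-validated accuracy, because overlapping training sets make the predictions dependent. Here, though, each volunteer supplies one clip, all fitting uses the training clips, and I score a fixed model once on different people. An exact binomial test also needs no large sample.

Does fixing 15 clips per emotion spoil that? If the features carried no information about emotion, even a classifier that favoured one label would average one in three. Such a preference would make the spread of its total score narrower than the binomial assumes, so the test would be conservative. The binomial standard deviation is about 3.2 clips, which puts my result more than five standard deviations above chance, with a p-value below one in a million. The true spread would have to be roughly three times larger to threaten that, and nothing in this design would make it so.

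I also wonder whether the model could be reading people's faces rather than their expressions, since resting facial shape can leak into OpenFace estimates. But expressions were randomly assigned, and no test volunteer appears in training, so facial shape should mainly add noise. The fairly even errors also tell me that easily recognised smiles aren't carrying the whole result.

I could conclude that facial movement, as captured by these 18 action units, carries enough information to distinguish posed anger, happiness and sadness well above chance in new people filmed the same way. I would report 71% accuracy, with a 95% confidence interval of roughly 56–84%, alongside the confusion matrix. That conclusion concerns posed expressions, and the planned test supports it.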